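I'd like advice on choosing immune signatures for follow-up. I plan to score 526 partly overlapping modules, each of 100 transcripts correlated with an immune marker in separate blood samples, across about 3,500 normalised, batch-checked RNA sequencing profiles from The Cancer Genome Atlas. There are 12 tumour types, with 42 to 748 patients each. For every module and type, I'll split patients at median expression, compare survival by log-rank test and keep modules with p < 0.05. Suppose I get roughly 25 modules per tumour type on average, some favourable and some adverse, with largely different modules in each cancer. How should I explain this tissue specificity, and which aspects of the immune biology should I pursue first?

I'll start with what this screen would return if no module affected survival. Testing 526 modules at p < 0.05 gives about 26 hits per tumour type, or 316 across all 6,312 tests. Your 25 per type, about 300 altogether, is essentially that number. Chance would also produce both favourable and adverse hits, and different ones in each cancer: two independent lists of 25 should share only about one module.

Could overlap rescue this? Correlated modules leave the expected count unchanged, but make false hits arrive in clusters, which can look like coherent biology.

I also wonder about power. Assuming roughly a third of patients die, 42 patients give 14 deaths, enough to reliably detect only a hazard ratio of about 4.5. With 748 patients and 250 deaths, that falls to about 1.4. Real effects could therefore be missed, and a shared effect could appear specific to the larger cohorts.

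I wouldn't explain this as tissue specificity or choose any biology from these lists yet, because they are what noise predicts. I would collapse the modules into fewer clusters, fit continuous scores in Cox models adjusted for age, stage and purity, and control the false discovery rate. Permuting survival outcomes within each cancer would show whether any has an excess of hits while preserving the overlap. Specificity then needs a direct module-by-cancer interaction test. I'd pursue only signatures that survive correction and hold in an independent cohort, and there may be none.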